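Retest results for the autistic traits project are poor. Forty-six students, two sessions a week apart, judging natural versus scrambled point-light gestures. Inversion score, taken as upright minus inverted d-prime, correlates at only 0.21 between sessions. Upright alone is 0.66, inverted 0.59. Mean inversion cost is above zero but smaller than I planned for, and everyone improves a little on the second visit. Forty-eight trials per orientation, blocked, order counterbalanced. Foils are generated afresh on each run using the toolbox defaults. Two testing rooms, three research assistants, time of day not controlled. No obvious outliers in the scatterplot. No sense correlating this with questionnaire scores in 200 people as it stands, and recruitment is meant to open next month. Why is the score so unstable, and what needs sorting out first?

The main problem is that subtracting two correlated scores cancels much of their stable variance while keeping the noise from both. If upright and inverted correlate around 0.5, your figures predict a difference reliability of about 0.25, close to what you found. I'd work in this order:

1. Check the foils. Regenerating them adds variation in difficulty, and the defaults may leave cues, such as dot spread, that work either way up and shrink the inversion cost. Shifting whole limbs in time can also shrink it, probably because the foils still look human and suffer from inversion too. If your defaults do that, try assigning the same three time offsets to each limb's three joints in a fresh random order. The benefit is uncertain for gestures, so pilot both versions. Compare spread and speed between targets and foils, then give everyone one fixed, matched set.
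2. Add trials, because 48 gives a noisy d-prime. Even quadrupling them only predicts reliability around 0.5, so aim for 200 per orientation alongside better foils.
3. Interleave orientations in one fixed sequence, after about 30 practice trials with feedback. Counterbalancing turns order effects into apparent individual differences.

Today, compute split-half reliability of the inversion score within each session. If it's equally poor, trial noise dominates. If it's much higher, look at block order and foil differences between runs. Uniform improvement doesn't lower a correlation, and rooms, assistants and time of day are low priorities.

Retest the revision in about 40 people, aiming for 0.7, even if recruitment slips. Failing that, preregister upright d-prime as primary, accepting that it's less specific, and estimate the inversion association secondarily in a trial-level hierarchical model.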